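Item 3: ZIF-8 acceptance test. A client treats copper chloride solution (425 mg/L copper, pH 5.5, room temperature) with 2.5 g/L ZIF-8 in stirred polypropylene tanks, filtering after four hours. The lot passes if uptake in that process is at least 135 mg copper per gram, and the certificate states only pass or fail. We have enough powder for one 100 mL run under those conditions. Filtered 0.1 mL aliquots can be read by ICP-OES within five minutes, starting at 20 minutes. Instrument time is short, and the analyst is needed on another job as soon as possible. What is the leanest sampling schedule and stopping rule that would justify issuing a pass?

Your 100 mL run contains 42.5 mg of copper and 0.25 g of powder, so complete removal would give 170 mg/g. Reaching 135 mg/g means removing about 79%, leaving no more than 87.5 mg/L in solution. That is easy to measure even after diluting an aliquot a hundredfold, and each aliquot takes only 0.1% of the volume, so neither sensitivity nor sampling loss constrains you.

A fine, porous powder could cross that threshold within the first few readings, which makes stopping early tempting. However, an early crossing guarantees a four-hour pass only if captured copper stays in the filterable solid. That would be reasonable for a stable sorbent approaching equilibrium, but ZIF-8 is vulnerable in mildly acidic water, and copper can displace its zinc and break up the framework.

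The amounts suggest this could involve much of the powder. You have about 0.67 mmol of copper against 1.1 mmol of framework zinc. Free acid at pH 5.5 is negligible by comparison, but copper hydrolysis supplies more. As the solid changes, copper might remain in insoluble products, or some might return as soluble complexes or fines that pass the filter. From an early 150 mg/g, losing just over a tenth would turn a pass into a fail, and two agreeing early readings would not exclude that.

Early samples therefore spend instrument time without settling the certificate. A reading at the client's filtration time settles it, and the stirring needs no analyst in the meantime.

Take one filtered aliquot at four hours, releasing the analyst until then. Pass the lot only if dilution-corrected copper is at or below 87.5 mg/L, allowing for your measurement uncertainty. Do not issue an early pass. Later copper release is only a risk, but I am confident this single reading is the leanest defensible test.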